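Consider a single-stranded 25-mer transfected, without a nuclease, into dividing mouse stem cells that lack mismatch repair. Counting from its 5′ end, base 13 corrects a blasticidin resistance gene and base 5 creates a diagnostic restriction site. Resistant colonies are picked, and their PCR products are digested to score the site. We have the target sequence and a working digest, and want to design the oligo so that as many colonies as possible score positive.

Every scored colony received base 13. It also received base 5 only if all eight intervening linkages survived. Thus retention is roughly the product of (1 − cᵢ), where cᵢ is the chance of cleavage at linkage i, given no cut at the preceding ones. Terminal linkages do not enter this product, so capping them cannot help. Endonucleolytic cuts apparently concentrate around nucleotides six to eight, making those terms dominant. Therefore make 5–6, 6–7 and 7–8 phosphorothioate. Starting further inward leaves those risks in place. This model rests on one locus, so check it by digesting colonies made with and without protection.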